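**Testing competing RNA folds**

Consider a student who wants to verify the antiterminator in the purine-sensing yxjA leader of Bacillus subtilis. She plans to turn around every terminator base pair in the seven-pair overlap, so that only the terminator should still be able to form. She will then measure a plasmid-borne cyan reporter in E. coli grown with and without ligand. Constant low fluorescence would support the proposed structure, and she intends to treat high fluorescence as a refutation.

A quick verdict would blame the model for a failure of termination. Reversing the entire overlap leaves the yxjA reporter on, although complementarity and GC content are conserved. The terminator itself is probably damaged, by a mechanism that remains unresolved.

A sound test uses the least change needed. Reverse one, two and three pairs cumulatively, starting separately at each end of the overlap, and assay them beside the parent with and without ligand. Continue only while switching persists. Two reversals from either end suffice in this reporter, a number not established for other terminators or the native host.

A mutant that remains bright needs a second comparison. Remove the aptamer and upstream antiterminator strand identically from mutant and parent, and use blank and no-terminator controls to confirm that the shortened parent is dim. Mutant fluorescence above the parent's, beyond replicate variation, reveals leakage and calls for fewer reversals or the other end. Equal dimness calls for a search for unintended pairing with the removed sequence, and a redesign.

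The student should stop at the smallest change that locks expression off and accept it as support.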